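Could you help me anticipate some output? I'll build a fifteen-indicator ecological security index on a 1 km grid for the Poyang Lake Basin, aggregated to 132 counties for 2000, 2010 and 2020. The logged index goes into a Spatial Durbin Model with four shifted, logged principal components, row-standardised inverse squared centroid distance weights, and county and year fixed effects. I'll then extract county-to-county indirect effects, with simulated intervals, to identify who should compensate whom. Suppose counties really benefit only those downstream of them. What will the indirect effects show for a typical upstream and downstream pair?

Consider what a pairwise indirect effect is made from. For each component, it is an off-diagonal entry of (I − ρW)⁻¹(βI + θW). The data estimate only the basin-wide coefficients, so everything specific to a pair comes from W, which knows distance but nothing about flow.

That limitation decides the result. Inverse squared distance is symmetric, and row standardisation only rescales each receiving county. The effect of A on B, divided by that of B on A, therefore equals A's raw weight sum divided by B's. The more isolated county receives the larger effect, whether it lies upstream or downstream. This ratio holds in every simulation draw, so both intervals will exclude zero or neither will. Even without any real transfer, shared regional changes that escape your fixed effects could produce a similar pattern.

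A typical pair will thus show effects in both directions, with the same sign and broadly similar size. The true downstream benefit will be diluted, and a nonexistent upstream benefit will appear beside it. Net payments would reflect centroid geometry. To address compensation, build directed weights from the river network and fit upstream and downstream terms separately, ideally supported by water, sediment or nutrient flows.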